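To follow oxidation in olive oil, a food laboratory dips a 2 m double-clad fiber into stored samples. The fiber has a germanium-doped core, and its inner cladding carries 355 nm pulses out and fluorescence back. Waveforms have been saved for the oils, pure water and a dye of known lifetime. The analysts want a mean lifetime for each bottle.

Start with where photons originate. The doped core fluoresces, but absorbs ultraviolet strongly, so light entering it is probably spent quickly. Cladding light barely overlaps it. The fiber's background therefore comes mainly as a burst from the launch end.

Oil emission requires a journey out and back, adding Δt = 2nL/c for group index n, length L and light speed c. Here that is about 20 ns.

If the burst supplies a fraction f of the light, the overall centroid is approximately (1 − f)T + f(T − Δt) = T − fΔt, where T is the oil's centroid. A 5% share thus removes about 1 ns. Filters cannot fix this where the spectra overlap, but timing can.

Subtract the baseline and sum the signal I(t) from the valley between the pulses through five to seven lifetimes. Then τ = ΣtI(t)/ΣI(t) − t₀, where t₀ is the dye's gated centroid minus its known lifetime.

This behavior has been shown on only one instrument, so verify that the water trace is flat throughout your window.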